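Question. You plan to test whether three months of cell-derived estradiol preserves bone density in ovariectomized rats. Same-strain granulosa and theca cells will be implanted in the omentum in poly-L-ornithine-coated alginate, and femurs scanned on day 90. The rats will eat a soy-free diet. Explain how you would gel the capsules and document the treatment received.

Model answer. The outcome accumulates over months, while the dose depends on a carrier that may alter with time. Any unnoticed loss of delivery then looks like weak efficacy. Here, fading estradiol would lead us to underestimate how well it protects bone.

With calcium gelling, estradiol can diminish from day 40-60, possibly through calcification, even though progesterone, gonadotropin suppression and cell viability hold. Laboratories disagree, so I would measure estradiol weekly through day 90, with the other hormones.

I would compare calcium with strontium chloride, which may prevent the loss, although evidence is sparse. A pilot of integrity, viability and secretion would set its concentration. Because strontium itself affects bone, each crosslinker needs its own empty-capsule group, in addition to ovary-intact controls. An isolated estradiol fall with mineral deposits, seen only with calcium, would point to the gel.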